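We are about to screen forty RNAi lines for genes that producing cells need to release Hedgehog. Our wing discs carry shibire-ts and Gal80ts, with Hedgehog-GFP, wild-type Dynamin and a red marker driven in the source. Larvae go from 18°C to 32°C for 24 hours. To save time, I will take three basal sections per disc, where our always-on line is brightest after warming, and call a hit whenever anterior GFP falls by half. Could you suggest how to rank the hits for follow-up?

Change the acquisition before ranking anything. Your always-on line enters the block with an existing gradient, and its basal signal may represent older protein or a higher dose. In your screen, expression begins with the block, so expect puncta weighted toward the apical side and no basal membrane accumulation. Three basal sections would miss much of the signal even in controls, and a change in depth could pass for a release defect.

1. Pilot the control RNAi with full-depth stacks, lumen included, at roughly 0.5 µm spacing. The apical bias is not well quantified, so confirm it in XZ views.
2. Set detection thresholds on uninduced discs, starting with a 0.03 µm³ minimum volume.
3. Verify the block with phalloidin and Patched. Nearly all particles should be at cell surfaces.
4. Screen at full depth, excluding peripodial signal. Rank lines by anterior particle count per disc relative to controls, checking that source expression is comparable.

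Retest the leading lines with an independent release assay, since accumulation alone cannot separate release from retention or stability.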